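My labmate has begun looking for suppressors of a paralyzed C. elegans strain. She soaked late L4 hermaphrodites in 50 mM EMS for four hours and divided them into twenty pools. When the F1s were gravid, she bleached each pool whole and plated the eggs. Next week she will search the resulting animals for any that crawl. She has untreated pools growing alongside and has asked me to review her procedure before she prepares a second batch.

The procedure is sound, and the second batch can be prepared the same way.

The thing to check in a suppressor screen is which generation gets picked. A base damaged by EMS may be copied correctly several times before it produces a mutation. If the parent is a late L4 or an adult, that can happen within the F1 embryo, giving an animal that crawls but whose germline may lack the suppressor. Anyone picking dominant suppressors among F1s should treat at about L2 for this reason.

She, however, bleached the F1s without choosing among them, so the animals she will search are F2s. Any suppressor they inherit, dominant or recessive, has already traveled through an F1 germline. A mutation confined to an F1's muscles or neurons never becomes a candidate.

She should continue as usual.

1. Treat the next late L4s with the same dose in the fume hood, wash them well, and inactivate the EMS waste.
2. Let the parents recover, divide them into labeled pools, and keep those pools separate throughout.
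3. Remove the parents after they have laid eggs, grow the F1s until gravid, and bleach them to collect F2s.
4. Search the F2s for movement, using untreated animals of the same age as the reference.
5. Single several crawlers from each positive pool, since mutagenized worms are sometimes sterile.
6. Confirm suppression in the F3, and keep one line per pool as independent.
7. Backcross each line to the starting strain, test for dominance, and confirm that the original paralyzing mutation is still present.

She has no need to discard the first batch or to use younger parents.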